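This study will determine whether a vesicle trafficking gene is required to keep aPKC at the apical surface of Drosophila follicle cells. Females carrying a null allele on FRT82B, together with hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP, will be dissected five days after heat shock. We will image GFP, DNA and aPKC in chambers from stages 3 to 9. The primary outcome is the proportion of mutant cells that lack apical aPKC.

Stage every chamber first, and restrict the primary analysis to those before stage 6. Later, Gal4 probably overwhelms Gal80, and the resulting green non-mutant cells can make an absolute requirement appear partial. As this rests on an unquantified observation, record GFP at each stage in otherwise identical FLP-free females.

Analyse stages 6 to 9 separately, genotyping by absence of ubiquitin-driven nuclear RFP. Joint loss of RFP and aPKC is insufficient proof, because dissection damage can remove both without making cells look unhealthy. Apply these rules:

1. Isolate ovarioles gently by needle, and fix before any pipetting with 1000 µl tips.
2. Seek twin spots, ignoring bright polar and stalk cells.
3. Query patches with traces of marker or dimmed nurse cells alongside, and discard those showing condensed DNA and diffuse nuclear signal.
4. Count false patches in the identically handled FLP-free ovaries, since some damage will escape these rules.

Report penetrance by stage and marker. Invoke perdurance only if normal-looking cells persist in independently verified clones. Do not use patch size to decide genotype.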